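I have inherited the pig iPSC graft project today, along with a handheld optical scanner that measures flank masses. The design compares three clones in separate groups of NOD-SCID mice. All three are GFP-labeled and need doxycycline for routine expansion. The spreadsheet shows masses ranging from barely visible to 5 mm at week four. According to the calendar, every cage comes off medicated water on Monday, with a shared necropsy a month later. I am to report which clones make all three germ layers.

If I follow that calendar, I could label a clone as unable to differentiate simply because its grafts were small when support ended. Established tumors can still depend on the transgenes, and a week without induction may halve their diameter. That is almost nine tenths of the tissue, which none of these masses can spare.

So I need dates for each mouse. I will keep the water at 2 mg/mL doxycycline until its scan shows nearly 10 mm, subject to humane limits. That may be around week seven, and I must arrange housing so that animals can switch separately. Then I will give plain water, scan daily and collect on the seventh day. A halved diameter or a reading of 5 mm means collecting at once.

A week can be enough to detect βIII-tubulin, smooth muscle actin and SOX17, so I will look for each in GFP-positive cells alongside the histology. These timings are not well established across lines, so I will plot each clone's shrinkage to check them.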